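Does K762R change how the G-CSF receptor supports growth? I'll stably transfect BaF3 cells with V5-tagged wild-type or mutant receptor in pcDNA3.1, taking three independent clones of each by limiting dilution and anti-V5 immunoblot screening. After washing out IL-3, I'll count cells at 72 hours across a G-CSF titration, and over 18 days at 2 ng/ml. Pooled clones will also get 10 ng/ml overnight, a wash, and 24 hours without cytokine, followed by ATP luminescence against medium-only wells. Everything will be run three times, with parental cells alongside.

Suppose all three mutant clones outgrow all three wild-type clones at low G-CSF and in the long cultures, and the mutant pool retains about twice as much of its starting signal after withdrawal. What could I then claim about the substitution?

Each clone integrates pcDNA3.1 at its own sites and copy number, so receptor abundance will vary, and more receptor could improve growth at low G-CSF. With one clone per construct, that would be a serious alternative explanation. Here, the vector and screening are the same, and accidents of integration would have to rank all three independent mutant clones above all three wild-type clones. If the substitution did nothing, that ordering would arise about one time in twenty. The assays share the same clones, so they do not multiply those odds, but chance is the less likely explanation, and a gross imbalance would be visible on the V5 blots I will already have.

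A consistent difference in receptor abundance caused by K762R itself would be part of the phenotype. Replacing a cytoplasmic lysine removes a potential ubiquitination site, which could slow receptor downregulation and prolong signalling. That fits both better growth at low doses and persistence after washout, although these assays do not test that mechanism. Expressing the ATP signal relative to each pool's starting value accounts for differences in seeding.

I could therefore claim that, in BaF3 cells, K762R increases responsiveness to low G-CSF and supports greater long-term growth, with the pooled cells retaining about twice as much viability signal 24 hours after cytokine withdrawal.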